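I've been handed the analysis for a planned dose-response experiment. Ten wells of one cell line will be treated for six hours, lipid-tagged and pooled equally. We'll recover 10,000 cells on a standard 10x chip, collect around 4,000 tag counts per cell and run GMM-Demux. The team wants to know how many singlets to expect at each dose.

Before quoting a number, I notice that every object must pass several tests to be accepted as normal. Where true exceptions are scarce, a modest error rate can account for most of those flagged. It reminds me of malaria knockout screens, where constructs sometimes just fail, so that in a largely dispensable gene family many apparently essential genes are nothing of the kind.

Each of my singlets must test negative for nine other tags. If each test independently erred 2% of the time, purely for illustration, I'd lose about 17% of them. And GMM-Demux, like HTODemux, can overcall doublets more at thousands of counts than at hundreds, perhaps by reading contamination as signal. The evidence is too thin to give a size. Loading predicts 8% doublets, leaving about 920 true singlets per dose, but this pipeline may return noticeably fewer, and we'd probably blame the staining.

I'll quote 920 as a target and use demux_tags or deMULTIplex2. I'll also suggest starting nearer 100 counts per cell, adding reads only if the library is sparse or noisy. Tags should expose nine-tenths of the doublets, so my benchmark is 7.2%. If calls rise beyond that across downsampled and full data, I'll treat the excess as error. I'll also check that the new caller neither falls well below it nor leaves many cells unassigned.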